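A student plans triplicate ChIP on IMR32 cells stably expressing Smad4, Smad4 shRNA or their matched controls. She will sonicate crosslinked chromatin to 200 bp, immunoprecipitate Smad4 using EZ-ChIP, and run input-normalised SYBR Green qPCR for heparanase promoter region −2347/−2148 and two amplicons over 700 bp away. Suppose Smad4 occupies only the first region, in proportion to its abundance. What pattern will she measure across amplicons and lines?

Input normalisation corrects for chromatin amount, locus copy number and, largely, primer differences. It does not cancel fragments sticking to beads or antibody, because the input never meets either. To mimic your predicted result, though, that sticking would have to favour one region and follow Smad4 abundance across matched lines. After the kit's salt and detergent washes, it is much more likely to give a low, fairly even floor, which the IgG control will estimate. That floor can compress fold changes, especially in the knockdown, without changing their order.

Fragment length also affects the comparison. The target amplicon is about 200 bp, so many sonicated fragments will not span it. This costs sensitivity, but applies to both input and precipitate and largely cancels if shearing is similar across lines. Spillover to amplicons over 700 bp away would require a substantial tail of long fragments, which is unlikely with this shearing.

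She should therefore see enrichment at −2347/−2148 that is highest with Smad4 overexpression, intermediate and similar in the two controls, and lowest with the shRNA, possibly approaching background. Both distant amplicons should remain near IgG levels in every line.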